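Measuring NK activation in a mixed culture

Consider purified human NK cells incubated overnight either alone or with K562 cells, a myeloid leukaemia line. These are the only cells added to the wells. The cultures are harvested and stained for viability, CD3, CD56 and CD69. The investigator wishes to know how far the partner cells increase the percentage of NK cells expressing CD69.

Most analysts would begin with a CD3-negative, CD56-positive gate, and here they would be right. That gate fails when NK cells contact activated T cells, whose CD3 they can acquire, and such cultures require NK cells to be dye-labelled beforehand. K562 cells, however, have no surface CD3 to donate. Select live singlets with lymphocyte scatter, gate CD3-negative, CD56-positive events, and calculate the percentage expressing CD69. Use identical gates in both conditions, then subtract the NK-only value from the mixed-culture value for each donor.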